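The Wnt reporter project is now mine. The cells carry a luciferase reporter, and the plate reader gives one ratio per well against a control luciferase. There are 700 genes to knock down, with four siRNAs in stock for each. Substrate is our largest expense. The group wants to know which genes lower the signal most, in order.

Most people would plate every siRNA alone and average the four, hoping to cancel off-target effects. That means substrate for 2,800 wells per pass. With the four combined I need 700, and the ranking can be just as reproducible. Off-target effects occur in the cells, so I expect the reasoning to apply to a luminometer too.

I'll make equal mixtures at the total concentration we use for a lone siRNA, then do two independent passes. My score will be the log2 ratio minus the plate's library median, divided by 1.4826 times the median absolute deviation, and averaged across passes. That assumes most genes leave the reporter alone.

Leftover substrate is for different sequences against the leaders. Rerunning the same mixtures would only measure their biases more precisely.

I can't take this on trust, since the evidence comes from imaging and some groups favor singles. I'll assay a subset both ways, twice each, and correlate the scores with an average of another company's siRNAs. Unless bootstrapping over genes clearly supports singles, the pools stay.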